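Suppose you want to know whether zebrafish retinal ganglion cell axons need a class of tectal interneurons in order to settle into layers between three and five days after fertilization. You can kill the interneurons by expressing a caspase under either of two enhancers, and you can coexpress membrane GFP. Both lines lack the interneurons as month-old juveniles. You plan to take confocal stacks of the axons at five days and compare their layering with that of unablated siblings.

**Do the juveniles show that the two lines are interchangeable?**

No, they show only the endpoint. In pupal fly T4 neurons expressing hid, roughly a quarter to half of the dendritic signal remains two days after driver onset, depending on the driver, although adults retain almost none. Those rough figures are not established for fish, so measure your own.

**What should you measure?**

Image ablated larvae and same-stage controls across days three to five, and again as juveniles. In a matched region and depth, divide mean GFP by mean neuropil counterstain. Divide the ablated ratio by the control ratio to get the fraction remaining. Confirm apparent loss with an independent label, because this GFP misses cells the enhancer has not reached.

**When would normal layering show independence?**

It would do so only for the period when the interneurons were largely gone. Use the line that leaves least during layering while preserving the tectum's overall structure. If both leave much throughout, call the ablation partial and draw no conclusion from normal layering.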